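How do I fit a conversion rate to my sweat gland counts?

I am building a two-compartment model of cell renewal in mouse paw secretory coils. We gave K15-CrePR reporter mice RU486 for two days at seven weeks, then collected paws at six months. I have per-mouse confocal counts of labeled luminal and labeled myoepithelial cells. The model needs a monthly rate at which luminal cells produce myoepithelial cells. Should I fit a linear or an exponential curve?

Neither curve can recover that rate from these counts, because you cannot assume that the label started in luminal cells alone. K15 appears to become less selective as the gland matures, and two days of adult treatment is enough to mark myoepithelial cells. These cycle slowly and persist for months, so your model could report substantial conversion where none occurred.

The error could be large. Something approaching half of the cells with an active K15 promoter in mature glands may be basal. Don't subtract that as a correction, since the share among Cre-labeled cells may differ. Keep your present data for questions about the whole coil, and set up a new cohort.

1. Pilot a pup dose and give RU486 every day from postnatal day 5 through 9. This is the change that matters most. A shorter or later adult pulse is unlikely to help.
2. Take baseline paws on day 22. Stain luminal cells for K8 or K18 and myoepithelial cells for smooth muscle actin or p63.
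3. From confocal stacks, compute each mouse's off-target fraction: labeled myoepithelial cells / all labeled coil cells. Continue if it is close to zero and luminal labeling clearly exceeds vehicle levels. Otherwise, reduce the dose within that window or validate a different luminal driver.
4. Age the induced littermates to day 180 with no more RU486. Collect age-matched vehicle controls from separately housed litters too, since adult leak can mark either layer.
5. Compare baseline and endpoint, keeping coil, duct and epidermis counts apart. Add a conversion term only if initial contamination and leak cannot account for the myoepithelial label. Choosing a curve would then require intermediate time points.

Reports from other labs are mixed, and dose or reporter may explain part of the apparent age effect. Verify it with a small adult-induced group carrying your reporter, in which both layers should be marked soon after treatment.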